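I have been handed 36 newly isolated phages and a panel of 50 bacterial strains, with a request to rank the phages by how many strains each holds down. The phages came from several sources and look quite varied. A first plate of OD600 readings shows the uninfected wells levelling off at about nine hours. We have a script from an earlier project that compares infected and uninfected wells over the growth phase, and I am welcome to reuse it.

What counts as holding a strain down? For this ranking, killing at hour 15 should count too. Some phages lyse only after the control reaches stationary phase, so that script would score them as inactive, however broad their range. I need a fixed window of 0–24 hours for every pair.

I will infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell and read every 15 minutes. My score, R, is the area under the infected curve divided by that of the same strain's control. I will count R below 0.8 as a hit, provided my controls do not scatter that far. Speed gets its own column, as the first time the cumulative ratio drops below 0.8.

Could regrowth erase my fast killers? It should not if they suppress growth for many hours, since that lost area stays in the total.

Twenty-four hours is only a practical choice, so I will pilot a longer run if infected wells are still falling relative to controls. Then I will confirm hits by plating dilutions of purified phage.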